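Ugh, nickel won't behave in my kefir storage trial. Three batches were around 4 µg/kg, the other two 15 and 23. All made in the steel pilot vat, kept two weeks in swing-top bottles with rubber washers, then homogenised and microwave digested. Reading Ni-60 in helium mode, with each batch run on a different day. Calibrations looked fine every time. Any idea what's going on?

I'd suspect calcium interference first. Kefir contains roughly 1,200 mg/kg calcium, and calcium-44 oxide lands on mass 60. Helium reduces it, but what survives varies with daily tuning, and clean standards won't show it. Since each batch had its own day, you can't yet separate batch differences from run differences.

Rerun all five digests in one session with their blanks and a high purity calcium solution at matching concentration, reading both Ni-60 and Ni-62. If the batches converge, the difference came from the runs. Apparent nickel at 60 but not 62 in the calcium solution confirms the interference. Retune for cerium oxide around 1% or lower and raise the helium flow, falling back on Ni-62 or a calcium correction measured each day. Spikes and standard additions won't reveal this error.

If the same two stay high on both isotopes, the next suspect is preparation, especially a stainless homogeniser or carryover in the digestion vessels. Redigest in duplicate after simply shaking in plastic, and put a blank through the homogeniser.

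Only if fresh digests remain high would I blame production. The vat is likelier than the washers, as acidic kefir can pick up nickel from steel, particularly after scouring or repairs. Compare milk, kefir at bottling and kefir at two weeks, then passivate the vat or change the washers according to where it rises.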